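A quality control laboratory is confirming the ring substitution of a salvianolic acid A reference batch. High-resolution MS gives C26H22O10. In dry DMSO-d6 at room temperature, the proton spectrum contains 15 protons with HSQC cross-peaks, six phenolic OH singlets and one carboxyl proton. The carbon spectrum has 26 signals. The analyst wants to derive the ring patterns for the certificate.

A hasty assignment would give a ring too many substituents if one of its protons had broadened into the baseline, as can happen with related acids in DMSO-d6. However, each hydrogen contributes to the molecular mass whether or not it gives a visible resonance. Hidden protons must therefore equal formula H minus observed C–H minus exchangeable H. Here that is 22 − 15 − 7 = 0, and all 26 carbons are present. Nothing is hidden, so neither D2O nor warming is needed. Assign the rings from the existing shifts and couplings as usual.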